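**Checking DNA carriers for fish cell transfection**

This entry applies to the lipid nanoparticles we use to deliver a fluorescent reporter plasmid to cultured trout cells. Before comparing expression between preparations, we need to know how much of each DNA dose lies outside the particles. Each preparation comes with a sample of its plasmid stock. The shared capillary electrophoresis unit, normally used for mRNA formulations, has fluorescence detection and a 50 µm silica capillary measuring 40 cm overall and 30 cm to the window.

Do not load the mRNA settings. With bare silica, positive voltage and pressure, free mRNA separates, but plasmid emerges together with the stained particles. Steps 1 and 4 are what make the DNA measurable.

1. **Rinse for one minute with dynamic neutral coating solution, omitting NaOH.** The coating suppresses electroosmotic flow, which would otherwise oppose travel toward the detector at negative voltage.
2. **Fill with 25 mM Tris, pH 8.0, plus 1:10,000 SYBR Green.** Dye in the buffer keeps DNA stained as it moves.
3. **Add 10% by volume of 1:100 dye to intact sample and inject for 10 seconds at 1 psi.** Handle it gently, since broken particles release DNA.
4. **Run with reversed polarity, at −10 kV and 0.6 psi forward pressure.** This brings free plasmid out at roughly 2–3 minutes, clear of particles at 4–7.5 minutes. Use 488 nm excitation and 520 nm detection. Adjust voltage relative to pressure if the gap is narrow.
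5. **Repeat with a plasmid spike.** A proportional rise in the leading peak supports its assignment.
6. **Disrupt separate aliquots in 10–50% propanol for ten minutes at room temperature, then stain and run them.** Take total DNA from a level at which the leading peak stops gaining signal. Avoid Triton, whose micelles might interact with DNA or alter staining.
7. **Calibrate with plasmid standards matched to each sample matrix.** After dilution correction, percent free = 100 × free concentration / total concentration. Standards are necessary because enclosed DNA fluoresces weakly, by an amount that depends on the formulation.

Experience with this separation is narrow and concerns plasmid of about 3 kb. Establish spike recovery, linearity and a detection limit for our construct. The leading peak may also contain lipid-bound DNA outside the particles. Keep normal polarity for following particle ageing, because it shows subpopulations better.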